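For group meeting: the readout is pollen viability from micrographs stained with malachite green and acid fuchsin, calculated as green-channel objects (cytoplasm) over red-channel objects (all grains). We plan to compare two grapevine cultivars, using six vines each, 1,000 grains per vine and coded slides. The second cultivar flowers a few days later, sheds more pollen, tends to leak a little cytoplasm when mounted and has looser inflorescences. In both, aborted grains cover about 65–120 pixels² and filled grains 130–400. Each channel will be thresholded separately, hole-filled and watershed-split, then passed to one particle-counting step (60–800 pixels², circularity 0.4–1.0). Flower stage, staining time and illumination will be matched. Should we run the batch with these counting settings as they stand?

The sampling is reasonable. Matching flower stage addresses the later flowering, and looser inflorescences have no evident route into the ratio once pollen is mounted. Heavier shedding does not itself alter a proportion, although it may crowd slides, which watershed splitting should largely handle for round grains. Six vines provide the replication, and coding limits observer bias.

The channel assignment also makes sense, since fuchsin-stained cytoplasm absorbs green light and malachite-stained walls absorb red. For the denominator, the 60–800 pixel² window admits both aborted and filled grains, as it should.

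The numerator is less secure, because cytoplasm does not always stay inside its grain. Once leaked, it can still stain and pass the green threshold. Rounded droplets would pass the circularity filter, and hole-filling and watershed could turn irregular spills into further countable objects. The shared 60 pixel² floor is needed for aborted grains, but in the green channel it admits objects less than half the size of the smallest filled grain. With no wall, a droplet could add to the numerator without adding to the denominator.

The droplets' sizes are unmeasured, but nothing stated puts them below that floor. Fifty counted droplets per 1,000 grains would add five percentage points of viability. Because the second cultivar is the one that leaks, this could create or conceal a difference, and neither coding nor replication would remove it.

Raising the green floor toward 130 pixels² would help, but could reject real cytoplasm, which may be smaller than its grain, while still admitting large spills.

I would therefore change the counting step before running the batch. Keep the present red-channel settings, and score a grain as viable, once only, when its outline is at least about 125 pixels² and substantially filled by green-channel signal. Check that rule against a few hand-scored fields from each cultivar, including leaky ones, then fix it for the whole batch.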